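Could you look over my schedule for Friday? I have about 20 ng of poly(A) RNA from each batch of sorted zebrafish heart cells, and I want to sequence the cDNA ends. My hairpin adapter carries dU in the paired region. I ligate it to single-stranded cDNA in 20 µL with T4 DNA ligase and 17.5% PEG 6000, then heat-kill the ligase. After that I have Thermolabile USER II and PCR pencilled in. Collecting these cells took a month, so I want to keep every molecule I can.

Most people would dilute the ligation and pipette the enzyme straight in to avoid a transfer. That strands about 90% of the ligated cDNA in closed hairpins, even though the adapter by itself cuts well in ligation buffer. Extra PCR cycles are unlikely to recover that diversity, and more enzyme is not a proven fix.

Keep your adapter, since the stem is the better place for dU, but schedule a cleanup ahead of digestion. Add 30 µL water to the cooled reaction, bind it to RNA Clean & Concentrator, and recover it in 16 µL water. Mix in 2 µL of 10× CutSmart plus 2 µL of USER II at 1 U/µL. Give it 15 minutes at 37°C, run another column, and determine the PCR cycle number afresh.

Roughly two-thirds of ligated molecules should remain usable, calculated as first recovery × cleaved fraction × second recovery. Your small input may recover less well, so rehearse with a similar amount of a defined-length mimic and measure its recovery before committing the heart samples.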